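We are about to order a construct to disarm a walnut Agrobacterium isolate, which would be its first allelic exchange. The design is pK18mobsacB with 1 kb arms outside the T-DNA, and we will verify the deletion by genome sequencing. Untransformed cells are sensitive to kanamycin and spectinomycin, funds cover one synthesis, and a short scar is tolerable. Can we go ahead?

Your sensitivity results dispose of the familiar concern about native resistance. That leaves a single attempt resting on an untested host behaviour. A donor that cannot copy itself has only a fleeting chance to recombine, and success in relatives doesn't guarantee it.

If pK18mobsacB never integrates, your synthesis money is gone. Some Agrobacterium strains inexplicably yield no crossovers with suicide donors, and larger screens or stronger counterselection cannot compensate.

Order a replicating design, accepting that experience with it is limited. Use borderless pVS1 with sacB and eforRed outside the arms, and an FRT-flanked spectinomycin resistance and sfGFP cassette between them. Select transformants on 100 µg/mL spectinomycin, grow eight separately overnight without antibiotics, and plate on M9 containing spectinomycin and 10% sucrose. Keep colonies showing green but no red, check replacement by PCR from beyond both arms, and remove the cassette with Flp before sequencing.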